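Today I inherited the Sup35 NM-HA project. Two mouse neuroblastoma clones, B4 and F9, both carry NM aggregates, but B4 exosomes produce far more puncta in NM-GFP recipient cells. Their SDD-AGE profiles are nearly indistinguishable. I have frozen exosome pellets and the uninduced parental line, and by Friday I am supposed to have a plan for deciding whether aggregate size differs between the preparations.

SDD-AGE retains only SDS-resistant assemblies and hardly resolves small oligomers, so these profiles leave the question open. I must cross-link before lysis.

I'll match intact exosomes for NM in PBS, mix 10 µL with 5 µL fresh 0.015% glutaraldehyde (0.005% final), and incubate for 15 minutes at 37°C. After quenching with 1 µL of 1 M Tris-HCl, pH 8, I'll denature in SDS and blot an entire 4–12% Bis-Tris gel. Apparent mass relative to monomer gives approximate subunit counts, and I'll compare monomer, oligomer, and larger fractions across separate isolations.

The parental line is crucial because its NM is soluble. Its cross-linked lysate should remain monomeric, but its exosomes may smear, so I need both before interpreting B4 or F9. I'll also include untreated aliquots, a vesicle marker, cross-linked donor lysates (10 µg), and exosomes sonicated beforehand to test for confinement effects.

This gives relative patterns only. Small oligomers aren't established as better seeds, and B4 might just shed more vesicles, so particle counts go into Friday's plan.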